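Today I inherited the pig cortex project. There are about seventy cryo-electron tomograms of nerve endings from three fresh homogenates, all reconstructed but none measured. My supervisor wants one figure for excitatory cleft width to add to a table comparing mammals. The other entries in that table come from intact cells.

I should base the figure on endings whose postsynaptic side is a sealed sac. Where only an open fragment remains, the cleft can be about 30% wider even with its density preserved, so averaging everything could invent a species difference.

I'll track each membrane through the stack, set ambiguous cases aside and report sealed and open means for each homogenate. The basis for this is a little rat work, so I'll check whether the offset repeats in pig, and call my sealed value provisional until I can compare it with intact pig synapses.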